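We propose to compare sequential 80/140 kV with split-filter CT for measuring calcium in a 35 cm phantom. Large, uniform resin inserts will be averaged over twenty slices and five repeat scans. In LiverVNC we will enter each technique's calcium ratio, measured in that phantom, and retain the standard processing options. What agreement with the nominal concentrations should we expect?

Reviewer's comment: Noise in so large a phantom will worry most readers, but your extensive averaging deals with it.

Averaging cannot help when a conversion inherited from one material assigns that material's properties to another. Redox biologists who give an enzyme-fused sensor the unfused sensor's calibration get potentials that look too oxidizing, possibly because fusion strains the protein.

Your standard options include a correction that takes the entered ratio for a head-sized iodine value and adjusts it for size. Calcium needs less adjustment than iodine, and your ratio already includes the size effect. Expect residual calcium and concentrations roughly a fifth low in sequential scans. Split-filter results may saturate, probably at the bright end with this ratio and the dark end with a head-derived one. Your comparison would condemn that technique unfairly.

The techniques diverge because the ratio can grow with diameter in sequential scans but shrink in split-filter scans. Add a 20 cm phantom to confirm these trends before predicting your own bias. Keep your 35 cm ratios, deselect the iodine beam-hardening correction, use resin-matched bases, and recalibrate enhancement against concentration.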